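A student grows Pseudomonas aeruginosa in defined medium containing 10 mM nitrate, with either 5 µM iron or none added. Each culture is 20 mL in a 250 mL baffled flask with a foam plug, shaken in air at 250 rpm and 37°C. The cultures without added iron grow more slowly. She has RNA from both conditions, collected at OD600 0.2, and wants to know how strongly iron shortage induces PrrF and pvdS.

Start with how the signal arises. When iron is plentiful, the regulator Fur represses PrrF and pvdS. As cells grow without a fresh supply, their iron is diluted and repression lifts. Transcripts then accumulate, provided the cells remain active enough to make them. A useful treatment must therefore both restrict iron and leave cells able to respond.

Omission can fail the second requirement during anaerobic growth on nitrate. Growth nearly stops with little induction, probably because that form of respiration needs so much iron. The remedy there is to add the Fe(II)-binding protein calprotectin to replete medium, although results vary among laboratories and need checking locally.

This student's medium contains nitrate, but her cultures are shallow, dilute, and vigorously shaken in air. They are respiring oxygen, so omission should satisfy both requirements. The ordinary comparison follows.

1. Check the growth records to confirm that both conditions were still growing at harvest.
2. Treat the RNA with DNase and reverse-transcribe equal amounts, including controls without reverse transcriptase.
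3. Measure PrrF, pvdS, and a reference transcript that is stable across iron conditions by qPCR. Verify that amplification efficiencies are near 100%.
4. Because product doubles each cycle, starting abundance is proportional to 2^(−Ct). Correct for input by calculating ΔCt = Ct(target) − Ct(reference) for each culture.
5. A ratio of abundances becomes a difference in cycles, so calculate ΔΔCt = mean ΔCt(no added iron) − mean ΔCt(5 µM iron).
6. Report fold induction as 2^(−ΔΔCt). Calculate the confidence interval on the Ct scale from independent cultures, then convert its endpoints.

A clear rise in both transcripts, together with slower but continuing growth, can be read as an iron-starvation response. The samples she already has are the right ones.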